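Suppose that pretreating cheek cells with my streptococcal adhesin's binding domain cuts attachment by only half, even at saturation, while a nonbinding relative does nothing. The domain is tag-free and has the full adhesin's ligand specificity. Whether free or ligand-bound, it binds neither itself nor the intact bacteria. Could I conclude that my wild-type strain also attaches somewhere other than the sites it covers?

Best answer: Incomplete inhibition by a piece of the adhesin under test raises the question of whether the blocker is holding the remainder. A protein that self-associates may furnish fresh docking sites as it fills the original ones. This is the suggested reason why the binding domain of staphylococcal FnBPB can leave skin cells carrying clumps and just as many bacteria as before.

For that to happen, though, bacteria must be able to stick to the deposited protein, and yours don't, even when it is on its ligand. It can only take sites away, so the ordinary interpretation holds. With those sites saturated, the remaining attachment is occurring elsewhere, whether through other adhesins or nonspecifically. Run the assay as designed, and report each donor's treated mean as a percentage of the buffer mean.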